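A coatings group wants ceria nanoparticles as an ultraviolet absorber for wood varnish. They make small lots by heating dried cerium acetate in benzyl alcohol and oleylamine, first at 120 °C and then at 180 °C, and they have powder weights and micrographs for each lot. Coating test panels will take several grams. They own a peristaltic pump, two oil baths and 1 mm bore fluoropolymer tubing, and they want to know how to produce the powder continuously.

**1. What should enter the tubing?**

Both precursor and water should, because the reaction mixture alone clogs hot tubing. Join 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine by volume (2 mL/min) with water (1.5 mL/min) at an unheated tee. Follow this with 3 m at 120 °C, 3 m at 180 °C and 3 m of cooling.

**2. Both baths exceed 100 °C, so should the line be pressurized?**

Start without added pressure and let the water boil. Steam apparently sweeps the organic droplets forward while crystals form inside them, so suppressing it could bring the blockages back. Secure the open outlet in a vented receiver behind a fume hood shield. Long-term fouling is uncharacterized, so weigh timed fractions to see whether output holds.

**3. Will the varnish receive the same powder as before?**

It will differ somewhat. Expect about a gram per hour of uniform single crystals, similar in shape but roughly twice as wide. Compare them with a flask lot by microscopy and diffraction before coating panels.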